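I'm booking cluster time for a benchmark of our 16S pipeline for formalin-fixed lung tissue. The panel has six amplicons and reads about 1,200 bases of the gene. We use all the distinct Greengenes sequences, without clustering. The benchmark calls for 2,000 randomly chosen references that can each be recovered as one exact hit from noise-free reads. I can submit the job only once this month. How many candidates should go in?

The natural first try is to divide 2,000 by your 80% coverage and submit 2,500. That would deliver only about 1,000. Coverage does not translate into uniqueness, since a single near-identical reference with all its differences in the unread bases creates a tie. Plan on roughly 40% being unique. V4 gives around 20%, so the extra amplicons help, though most entries stay tied.

If possible, count before submitting:

1. Settle how you will handle ambiguous bases, then amplify the complete database in silico with up to two mismatches per primer.
2. Keep just the bases your reads reach, excluding primers.
3. Group entries with identical results across the panel, including which regions fail.
4. Take p as the proportion that amplify and form a group of one.

Then choose the smallest N satisfying Np − 2.33√(Np(1−p)) ≥ 2,000, which gives 99% assurance. For p = 0.39, N is about 5,350.

If you cannot count, use 0.35 and submit about 6,000. The starting rate is known from just one panel and database, and the formula does not cover differences in primers or database preparation. Afterwards, verify uniqueness against all of Greengenes.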